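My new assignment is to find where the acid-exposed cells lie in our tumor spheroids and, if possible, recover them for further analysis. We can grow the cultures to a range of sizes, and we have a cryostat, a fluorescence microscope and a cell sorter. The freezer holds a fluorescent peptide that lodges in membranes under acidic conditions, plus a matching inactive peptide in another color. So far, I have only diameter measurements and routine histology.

Above all, I need to label large spheroids for a full day and look for the strongest signal in the core. With pH-low insertion peptide (pHLIP), it would be easy to expect an inward fade from poor penetration. Over that long, however, acid-dependent retention wins, probably because even partial insertion keeps adding peptide that stays. I should see a moderate nonspecific rim, a trough roughly 50-100 µm down, and a far brighter center.

1. I will choose spheroids at least about 500 µm across, using histology to avoid substantial necrosis, which can disturb labeling.
2. After confirming that our stock is variant 3, I will incubate them intact at 2 µM for 24 hours. Parallel spheroids will get the non-inserting control, K-pHLIP.
3. I will wash them, fix in 4% paraformaldehyde, and take 5 µm equatorial cryosections so that I actually sample the core.
4. I will remove background and graph each signal by depth in 20 µm bins.
5. Because the dyes differ, I will calculate S(d) = P(d) − K(d) × P(rim)/K(rim), with P the probe intensity, K the control intensity and d the depth. The acidic compartment begins beyond the trough, where only the probe rises.
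6. For recovery, I will label fresh spheroids with both peptides, dissociate them, compensate for spectral overlap, and sort probe-positive, control-negative cells. Probe-negative cells will be my comparison. Without the control gate, surface cells would contaminate the acidic fraction.

The control should leave the core unlabeled. Enriched oxidative phosphorylation and fatty acid metabolism transcripts would lend indirect support to the sort. If the probe leaves the core dim, I will vary labeling time and spheroid size to separate delivery from acidification.

This pattern rests on one colorectal line and may fail with brief labeling, other variants, or small or necrotic spheroids. Actual pH numbers would need independent calibration.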